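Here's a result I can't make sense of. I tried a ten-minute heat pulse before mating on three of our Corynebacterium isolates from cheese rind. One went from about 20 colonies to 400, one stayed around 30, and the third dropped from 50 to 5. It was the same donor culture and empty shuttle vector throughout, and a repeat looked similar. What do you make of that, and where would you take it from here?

Most likely your isolates differ in both their restriction systems and their heat tolerance. A pulse can temporarily disable restriction, as is well established in Corynebacterium glutamicum, but it also kills cells, and your colony count is the net result. Rind isolates can easily be different species, so a reproducible split is quite plausible.

The twentyfold gain fits relief of a restriction barrier. The tenfold drop probably reflects heat injury. The unchanged isolate may need more heat, may have a gain cancelled by killing, or may be limited by something else, such as plasmid replication or mating contact. Counts alone don't prove any of these.

The quickest way to separate them is to repeat with viable counts before and after the pulse, and again after mating, so you can calculate transconjugants per surviving recipient. If the third isolate's survival falls tenfold too, killing explains it. If survival holds, heat is impairing transfer or establishment instead.

I'd keep the current pulse for the first isolate. For the other two, compare no heat with 40, 43, 46 and 49°C for ten minutes, adding a three-minute pulse for the sensitive one. Use the same growth phase, density, volume and tube type, and cool before adding donor. Include heated no-donor controls and confirm a few colonies by PCR. Choose conditions by the number of real transconjugants, since a better frequency is little use if almost everything dies. A few hours of nonselective recovery before plating may help injured cells.

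If neither improves, ethanol is a cheap alternative, because the useful stress differs between organisms. Give the recipient 12% (vol/vol) for 15 minutes and wash before adding donor. That is a Fusobacterium animalis starting dose and may not suit your isolates, so check survival and yield against untreated cells. Next, try a dam/dcm-deficient donor, since some corynebacteria restrict methylated DNA, and then a different replicon. Where you can electroporate, compare vector extracted from that isolate's own transconjugants with vector from E. coli, as a large advantage for the former points to restriction. For routine cloning, 30 to 50 colonies without heat may already be enough, but test your real construct early because inserts can add restriction sites.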